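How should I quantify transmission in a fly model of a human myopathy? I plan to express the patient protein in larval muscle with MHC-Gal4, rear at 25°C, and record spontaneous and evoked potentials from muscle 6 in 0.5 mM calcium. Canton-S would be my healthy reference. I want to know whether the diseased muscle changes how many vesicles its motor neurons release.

Record heterozygous MHC-Gal4 larvae, reared alongside the others, and test your model against them. At 25°C, larvae carrying just this driver have minis about a quarter smaller and quantal content about a third higher than wild type, with nearly normal evoked potentials. Using Canton-S alone would pin that on the patient protein.

Calculate quantal content as mean EPSP divided by mean mEPSP, and read it beside both amplitudes. Keep Canton-S to measure the offset, but don't demand a difference from both controls, since a real drop from the driver's level can land on the wild-type value.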